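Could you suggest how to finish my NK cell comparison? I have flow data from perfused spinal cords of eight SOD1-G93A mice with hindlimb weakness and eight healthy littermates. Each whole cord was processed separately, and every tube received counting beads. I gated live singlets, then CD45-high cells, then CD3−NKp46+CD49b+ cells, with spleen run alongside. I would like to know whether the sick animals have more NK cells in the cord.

A quick plot of percentages of CD45+ cells could misstate the change, because microglia multiply in diseased cord and enlarge that denominator. Use your beads, and keep your gate.

Cell identity becomes a concern in this model when NK cells are defined only as CD45+CD3−NK1.1+. Microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive in symptomatic cord, apparently through real expression, so that population can grow without any extra lymphocytes. Findings vary between laboratories, and anyone using that definition should check it against myeloid markers. You selected on NKp46 and CD49b, so myeloid NK1.1 cannot bring cells into your count.

Go ahead with the standard comparison:

1. Check the gate position against spleen and apply it consistently to both genotypes.
2. Calculate cells per tube as gated events multiplied by beads added, divided by beads acquired.
3. Divide by the fraction of the cord suspension stained.
4. Plot one value per mouse and report the group difference with its confidence interval.

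You can report these as NK cell counts, giving the gate in the legend.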